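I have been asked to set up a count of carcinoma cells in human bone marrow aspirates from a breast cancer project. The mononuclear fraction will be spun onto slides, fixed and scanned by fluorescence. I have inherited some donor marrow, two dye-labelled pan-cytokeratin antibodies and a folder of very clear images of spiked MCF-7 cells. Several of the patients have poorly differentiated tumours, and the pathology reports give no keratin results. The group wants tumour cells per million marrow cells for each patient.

Most people would pool the two conjugates and stain in one step, and I am tempted too. But pooling mainly widens the range of isoforms recognised. If a cell has little cytokeratin of any kind, it still collects too little dye, and I could miss about nine in ten such cells. MCF-7 is rich in keratin, so those images cannot reassure me about these patients.

I need more light per binding site, which means unlabelled primaries, each attracting several fluorescent secondaries. Since my primaries will be mouse IgG1, I will order an IgG1-specific secondary and the IgG2a CD45 clone 5B1. With a general anti-mouse reagent, or an IgG1 CD45 such as HI30, marrow leukocytes would turn green too.

Once the slides are fixed and permeabilised, I will work at room temperature in PBS with 1% BSA, 0.05% Tween 20 and Fc block. First come CK3-6H5, AE1 and AE3, starting at 5 µg/mL, for 30 minutes, followed by three washes. Next come Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL, 5B1-PE at about 1:11 and DAPI at 0.5 µg/mL for 20 minutes. After three more washes, I will scan for nucleated cells with cytokeratin and without CD45.

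I must find the dimmest relevant breast line and use it, alongside unspiked marrow and a slide lacking the primaries, to settle concentrations, exposures and cutoffs. Replicate spikes of about 10, 100 and 1,000 cells per line will give me linearity and percentage recovery, 100 × detected / spiked. If that is poor, I will count cells before staining and stain matched slides both ways to separate loss from faintness.

I should still expect to miss some dim cells, and all keratin-free ones. Support for this recipe is limited to cultured cells in another setup, so I need my own marrow recovery figure before reporting patients.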